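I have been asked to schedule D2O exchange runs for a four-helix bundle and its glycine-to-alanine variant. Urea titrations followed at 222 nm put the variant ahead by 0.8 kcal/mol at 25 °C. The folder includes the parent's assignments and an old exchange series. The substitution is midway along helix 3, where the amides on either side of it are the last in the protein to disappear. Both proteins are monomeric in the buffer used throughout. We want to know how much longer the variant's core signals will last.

The usual approach is to multiply the parent's core half-lives by exp(ΔΔG/RT), and its flaw is that circular dichroism (CD) sees every helix, while the slowest amides report only on the last structure to open. If a change steadies a helix that frays independently, overlapping transitions can pass for one, and a two-state fit can promise slowing that the core never shows.

So where is this change? Weak protection, broad amide lines or early melting in a simulation would worry me, and burial alone would not reassure me. But its neighbors are the parent's longest-lived amides. The site is in the slow core itself, so I have no reason to discount the CD value. I will plan as usual.

1. With RT at 0.592 kcal/mol, I predict exp(0.8/0.592), or about fourfold slowing.

2. I will keep temperature, buffer and acidity matched between the samples and as close as possible to the titrations, and confirm that both proteins remain monomeric at NMR concentration.

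3. I will take the parent's core half-life from the old series and sample from about a quarter of it to three times it. For the variant, I will extend the series to about twelve parent half-lives.

4. I will collect early one-dimensional spectra for the fast amides, followed by serial two-dimensional spectra for the slow ones.

5. I will fit each decay to an exponential and calculate its protection factor, PF = k_intrinsic/k_observed, allowing for the substitution's effect on nearby intrinsic rates.

6. Provided exchange is EX2, meaning that reclosing is much faster than chemical exchange, I will calculate ΔΔG = RT ln(PF_variant/PF_parent). Only the most protected amides will enter the global estimate, and I will list the others separately.

I am booking enough time for the full fourfold effect.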